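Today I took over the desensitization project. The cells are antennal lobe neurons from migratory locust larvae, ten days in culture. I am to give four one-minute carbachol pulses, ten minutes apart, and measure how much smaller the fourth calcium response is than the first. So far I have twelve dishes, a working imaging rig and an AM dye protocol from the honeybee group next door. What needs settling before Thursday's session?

The indicator comes first. These neurons can swiftly trap and expel AM dyes that behave well in other insects. Dwindling cytosolic dye could shrink my fourth peak and imitate the very desensitization I am looking for. Flattening the baseline afterward would not restore it.

Cal-520 AM loads this preparation well, so I will begin there: 10 minutes of washing in L15 with 10 mM HEPES (pH 7.3), followed by 90 minutes in that medium with 8 µM dye at 30 °C.

I have no established loss rate to lean on, so four dishes go to a pilot. Two get the ionophore calcimycin, at 5 µM, when pulse one would occur, and two when pulse four would. Receptor desensitization cannot explain a weaker late response in those dishes. If I see one, or find puncta or fading in unlit fields, I will change the loading or shorten the schedule.

Only with strong responses at both times will I compare carbachol peaks, each scaled to a final calcimycin response in the same cell.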